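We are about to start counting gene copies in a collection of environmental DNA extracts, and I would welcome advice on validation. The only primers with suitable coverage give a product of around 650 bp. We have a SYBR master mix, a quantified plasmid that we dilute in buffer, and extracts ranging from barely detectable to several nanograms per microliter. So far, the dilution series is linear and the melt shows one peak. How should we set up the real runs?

Build the runs around a master mix containing 0.05 ng/µL of non-target DNA, measured as the final reaction concentration. Without it, long targets can amplify poorly wherever total DNA is scarce. Your standards would then cross the threshold late, and richer extracts would be assigned too many copies, potentially by severalfold. A linear dilution series can hide this entirely.

For each 20 µL, use 10 µL of 2x mix, your optimized primers, 1 ng of a carrier without primer sites, template and water. Standards, unknowns and blanks all share that mix. Cut the standard plasmid to linearize it, and do not count on BSA as a substitute for carrier.

Validate with individual amplification curves. Export data with baseline subtraction off, determine baselines in LinRegPCR, and regress log10 fluorescence on cycle for four to six exponential cycles. Convert using efficiency (%) = 100 × (10^slope − 1). Look for matching values between 70% and 110%, plus stable copy estimates over a tenfold range of thresholds.

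The evidence is narrow and depends on the mix, so first compare 0, 0.025, 0.05 and 0.1 ng/µL. Adopt the smallest effective dose, provided blanks stay clean.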